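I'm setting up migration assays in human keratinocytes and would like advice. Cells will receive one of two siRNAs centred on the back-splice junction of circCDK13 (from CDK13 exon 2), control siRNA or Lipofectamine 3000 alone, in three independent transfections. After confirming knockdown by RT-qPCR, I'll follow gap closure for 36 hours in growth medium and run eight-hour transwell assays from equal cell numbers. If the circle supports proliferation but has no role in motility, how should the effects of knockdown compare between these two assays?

A gap in a keratinocyte monolayer closes through both movement and division. Keratinocytes double roughly once a day, so 36 hours in growth medium allows a substantial contribution from new cells. An eight-hour transwell assay starting from equal numbers leaves little time for division and mainly measures movement.

The siRNAs act by pairing across the back-splice junction. Could they also silence linear CDK13, which contains the same exon? When centred on the junction, each matches only about half its length at either end of that exon in the linear mRNA, which is generally too little for efficient cleavage. They should therefore spare it, and including linear CDK13 in your planned RT-qPCR will easily confirm that.

If the circle supports only proliferation, both siRNAs should slow gap closure relative to control siRNA and Lipofectamine alone, while transwell counts should stay about the same. The difference in closure should be small early on and widen later, as the controls accumulate more cells. Its size will depend on the knockdown achieved and on how much your cultures rely on division to fill the gap.

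Slower closure with unchanged transwell migration would thus fit a growth effect with normal motility. If you want the gap assay to measure movement alone, pretreat every group with mitomycin C, which should largely remove the difference.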